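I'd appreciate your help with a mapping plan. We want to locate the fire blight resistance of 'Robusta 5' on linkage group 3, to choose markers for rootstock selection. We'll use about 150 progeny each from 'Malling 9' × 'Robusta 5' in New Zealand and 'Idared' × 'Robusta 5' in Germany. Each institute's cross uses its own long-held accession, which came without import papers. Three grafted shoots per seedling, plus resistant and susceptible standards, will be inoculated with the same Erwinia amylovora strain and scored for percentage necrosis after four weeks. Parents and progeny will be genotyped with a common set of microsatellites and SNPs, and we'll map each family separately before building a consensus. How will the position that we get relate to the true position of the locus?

Your estimate should lie close to the true position, with no reason to expect a consistent shift in either direction. For a major locus and reasonable marker coverage, expect each family's peak to fall within roughly 5 to 10 cM of it, and the consensus to be somewhat tighter.

Precision is limited mainly by recombination. With 150 progeny you get only about 1.5 crossovers per centimorgan from the resistant parent, and about three with both families together. Triplicate shoots and a common strain should classify seedlings well, while the standards help you allow for differences in disease severity between sites.

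Two long-held trees without papers do make me wonder whether both are really the same clone. If they were not, you could be merging maps of different resistance alleles. But you are already genotyping the parents with the same microsatellites and SNPs. Clones will match at essentially every locus, whereas a mislabelled tree, even a seedling of 'Robusta 5', will differ at many. The progeny genotypes will also confirm which parent was used. Because you map the families separately first, a mix-up would be obvious before it could affect the consensus, so the missing paperwork calls for no change of plan.

For selection, choose markers flanking the consensus support interval whose resistance-linked alleles can be distinguished from those of your susceptible parents. Such a pair should track the locus reliably even though its exact position remains uncertain.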